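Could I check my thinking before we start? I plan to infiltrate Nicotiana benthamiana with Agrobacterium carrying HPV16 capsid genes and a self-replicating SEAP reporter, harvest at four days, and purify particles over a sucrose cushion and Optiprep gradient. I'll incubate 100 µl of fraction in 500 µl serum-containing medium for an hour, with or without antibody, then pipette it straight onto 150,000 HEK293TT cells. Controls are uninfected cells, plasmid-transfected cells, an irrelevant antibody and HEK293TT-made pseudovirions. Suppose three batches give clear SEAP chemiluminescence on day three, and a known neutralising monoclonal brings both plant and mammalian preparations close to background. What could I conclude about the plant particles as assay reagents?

The key issue is whether the SEAP signal requires capsid-mediated delivery. Free reporter DNA could co-purify with the particles, but naked DNA enters cells poorly without a transfection reagent and is exposed to nucleases in serum. To mislead, it would have to produce much of the signal and also be blocked by an anti-capsid antibody. Neutralisation to near background, provided the irrelevant antibody leaves the signal intact, limits any such contribution to the small residual.

Because the inoculum stays on the cells, SEAP protein made in the leaves or plant phosphatases could also carry over. The same comparison answers this concern, since an HPV antibody would not silence either enzyme.

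The reasonable conclusion is that the plant particles are functional HPV16 pseudovirions. They reproducibly deliver the reporter through a capsid-dependent route and display the neutralising epitope recognised by this monoclonal, so they work as reagents for detecting neutralisation. The result does not yet establish equal infectivity per particle, equal sensitivity or preservation of every epitope. Before substituting them in quantitative serology, compare antibody dilution curves and a serum panel against the mammalian preparation at matched infectious input.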